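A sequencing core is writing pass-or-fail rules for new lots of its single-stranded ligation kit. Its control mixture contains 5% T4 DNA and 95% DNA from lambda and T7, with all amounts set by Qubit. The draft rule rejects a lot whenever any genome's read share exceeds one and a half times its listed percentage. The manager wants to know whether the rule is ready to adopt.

**1. Would a good lot pass?**

It would probably fail. T4's cytosines are hydroxymethylated and glucosylated, and Qubit apparently reports about one third of such DNA. The mixture therefore holds extra T4, which this chemistry recovers fairly well. A sound kit could return roughly 10 to 18% T4, against a limit of 7.5%.

**2. How should the target be set?**

Measure clean, RNA-free stocks by absorbance and Qubit. For each, divide the absorbance-to-Qubit concentration ratio by the typical ratio for unmodified DNA. Multiply the listed percentages by these factors and rescale to 100%. A factor of 3 gives T4 a target of 15/(15 + 95), or about 14%. The factor rests on limited evidence and the prediction may run high, so establish tolerances with a trusted lot.

**3. Could the same target serve for a multiple displacement amplification kit?**

It could not, because that is the chemistry that severely loses this DNA. Expect a T4 share at least about a hundred times smaller than with ligation, which overwhelms the threefold excess going in.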